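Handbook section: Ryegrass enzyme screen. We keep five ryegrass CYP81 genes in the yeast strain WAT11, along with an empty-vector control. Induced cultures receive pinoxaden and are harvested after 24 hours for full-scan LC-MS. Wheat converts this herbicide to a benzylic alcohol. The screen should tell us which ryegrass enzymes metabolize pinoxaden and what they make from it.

1. **Search first for the carboxylic acid, at [M+H]+ 347.160.** Over a day, oxidation of the aryl methyl group can run past the alcohol and leave none detectable, so a search for the wheat metabolite alone can miss active enzymes. Yeast reductases offer no guarantee, because alcohol and aldehyde interconvert while acid formation irreversibly drains both.

2. **Extract the intermediates as well.** Allow for ester hydrolysis by starting from de-esterified pinoxaden at 317.186. The alcohol is then at 333.181 and the aldehyde at 331.165.

3. **Use the medium, and inspect small peaks.** The acid signal can be up to hundreds of times weaker than an easy substrate's product.

4. **Verify the assignment.** Require a signal above empty-vector background and confirm it by fragmentation or a standard, since mass alone does not establish identity.

5. **Feed tralkoxydim in parallel.** Its hydroxylation shows that the enzyme works, although a pinoxaden negative could still be false.

6. **Use both assays before recording inactivity.** Retest culture negatives in microsomes and microsomal negatives in cultures, because either can miss activity. If they disagree, match the doses and measure uptake.

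7. **Check the route if you need to describe it.** Sample at 1, 3 and 6 hours for transient alcohol, and feed the alcohol to empty-vector yeast. Acid in that control shows that the host can finish the oxidation.

8. **Report within the evidence.** P450-dependent acid supports an initial hydroxylation, but does not show that the P450 performs every step or that acid dominates in ryegrass. Specific activities require microsomes with quantified P450. The expectation of acid rests on narrow evidence, so retain all three product traces for every clone.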